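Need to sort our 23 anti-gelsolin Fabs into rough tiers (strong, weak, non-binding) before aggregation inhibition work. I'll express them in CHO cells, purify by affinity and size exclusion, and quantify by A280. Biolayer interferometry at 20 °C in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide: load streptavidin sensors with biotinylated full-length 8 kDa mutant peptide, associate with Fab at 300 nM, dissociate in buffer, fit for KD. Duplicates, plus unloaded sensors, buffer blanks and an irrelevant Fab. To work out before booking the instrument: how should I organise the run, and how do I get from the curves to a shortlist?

Your peptide is amyloidogenic, so aggregates could hide epitopes and distort the curves. Fresh, dilute material at neutral pH and 20 °C is unlikely to aggregate enough during loading to scramble broad tiers, especially once tethered. A single Fab concentration also limits precision, but monomeric Fabs avoid avidity, and 300 nM should reveal binding into roughly the low micromolar range.

I would book the run as planned. Hydrate the sensors, load freshly clarified peptide lightly and equally, then allow roughly 60 seconds for baseline, 300 for association and 600 for dissociation in matched buffer. Use fresh sensors for each Fab, giving 46 measurements plus controls, and repeat one binder at the end to check for drift.

Subtract the loaded-sensor buffer blank, check each Fab against its unloaded sensor, and fit a 1:1 model. As rough cutoffs, call reproducible binders with slow dissociation and apparent KD below 50 nM strong, other specific binders weak, and those matching the irrelevant Fab non-binding at 300 nM. Report limits where dissociation is too slow to fit. Confirm the strong tier with a concentration series and take it into aggregation assays, adding a few weaker binders because inhibition also depends on epitope.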